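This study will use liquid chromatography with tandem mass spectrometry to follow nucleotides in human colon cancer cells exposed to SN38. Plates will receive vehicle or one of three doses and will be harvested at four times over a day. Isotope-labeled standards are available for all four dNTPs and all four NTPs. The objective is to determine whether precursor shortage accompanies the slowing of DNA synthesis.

The primary outcome will be picomoles of each dNTP per million intact cells, divided by the corresponding value in time-matched vehicle controls. Parallel plates will provide intact cell counts, viability and DNA content.

SN38 acts on topoisomerase I, downstream of ribonucleotide reductase. We therefore predict that unused dNTPs will accumulate, possibly mainly dATP and dTTP.

Two convenient normalizations could falsely suggest shortage. Scaling to biomass includes dead cells that have lost their nucleotides. Scaling to summed NTPs ignores that SN38 can double or triple major NTPs per cell, and a doubled denominator makes an unchanged dNTP appear halved. We will use dNTP/NTP ratios only where summed NTPs track intact cell number, and will always report absolute amounts.

Increases in most dNTPs will count against general starvation, while several marked decreases per intact cell will suggest restricted supply. We will emphasize the mildest exposure that slows replication and note any buildup in early S phase. Because the literature is mixed, we will test the prediction separately for each nucleotide in this line.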